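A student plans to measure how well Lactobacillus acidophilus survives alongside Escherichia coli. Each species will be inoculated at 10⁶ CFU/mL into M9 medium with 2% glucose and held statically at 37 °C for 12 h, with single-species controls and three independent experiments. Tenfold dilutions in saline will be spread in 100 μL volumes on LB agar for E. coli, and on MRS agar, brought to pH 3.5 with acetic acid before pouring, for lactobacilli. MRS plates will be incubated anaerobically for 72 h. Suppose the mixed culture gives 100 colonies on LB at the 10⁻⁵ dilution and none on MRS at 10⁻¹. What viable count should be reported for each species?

Let's start with LB. We have 100 colonies from 0.1 mL at 10⁻⁵, giving 1 × 10⁸ CFU/mL. L. acidophilus grows poorly on aerobic LB, so we can credit these to E. coli.

The blank MRS plate nominally means fewer than 100 CFU/mL, but only if living lactobacilli could grow on it. Acetic acid has a pKa of 4.76, so at pH 3.5 about 95% is undissociated, the form that enters cells and acidifies them. MRS already contains acetate and other buffers, so reaching that pH takes a lot of acid, roughly 0.5 to 1 M. That should prevent even L. acidophilus from forming colonies. Acetate-selective media for lactobacilli normally sit near pH 5.4.

Would the error cancel against our single-species control? No, because that plate will probably be blank too, and two zeros give us no survival ratio. M9 lacks nutrients this species needs, so some real decline is possible, but these plates cannot reveal it.

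We should report E. coli at 1 × 10⁸ CFU/mL and L. acidophilus as not determined, rather than zero or below 100. We should repeat using MRS near pH 5.4, first confirming that it suppresses E. coli and recovers both fresh and M9-held lactobacilli comparably to ordinary MRS.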